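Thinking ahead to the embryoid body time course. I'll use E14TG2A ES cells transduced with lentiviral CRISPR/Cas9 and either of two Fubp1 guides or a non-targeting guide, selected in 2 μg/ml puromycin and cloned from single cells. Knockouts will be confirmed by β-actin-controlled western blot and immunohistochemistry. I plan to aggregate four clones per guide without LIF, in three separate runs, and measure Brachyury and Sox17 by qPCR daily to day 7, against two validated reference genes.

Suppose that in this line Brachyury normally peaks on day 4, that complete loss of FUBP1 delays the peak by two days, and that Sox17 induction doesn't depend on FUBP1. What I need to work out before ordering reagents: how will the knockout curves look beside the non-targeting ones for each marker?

Cas9 cuts where its guide directs it, and error-prone repair leaves indels that can abolish the protein. The non-targeting cells go through the same infection, Cas9 expression, puromycin selection and cloning with Fubp1 left intact. Once LIF is withdrawn and the cells aggregate, Brachyury rises transiently as they pass through a primitive-streak-like state, and Sox17 rises as endoderm appears.

Could all that handling itself shift FUBP1 and spoil the baseline? To hide the delay, it would have to deplete FUBP1 in several independent control clones enough to make them behave like nulls. There is no reason to expect that, and the western blot would show it, because the control lanes are what I'll be scoring the knockouts against. Any general effect of the procedure is shared by both groups, while four clones per guide and two targeting guides protect against an odd clone or an off-target cut. The non-targeting clones are the right comparison.

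For Brachyury, the controls should start low, climb around day 3, peak on day 4 and fall over days 5 to 7. Knockouts from both guides should peak on day 6. They will therefore sit below the controls on day 4, cross them at roughly day 5 and sit above them on days 6 and 7. Daily sampling will resolve that shift, with day 7 catching the start of the knockout decline. The assumed delay says nothing about peak height, and the low day 4 value will reflect later induction.

For Sox17, the knockout and non-targeting curves should rise together and overlap within clone-to-clone and run-to-run scatter.

I can order the reagents as planned, expecting a Brachyury peak two days later and an unchanged Sox17 curve.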